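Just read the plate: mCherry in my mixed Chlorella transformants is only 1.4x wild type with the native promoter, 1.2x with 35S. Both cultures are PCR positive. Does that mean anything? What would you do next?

It might be weak expression, but I wouldn't call either result positive yet, or rank the promoters. Differences in cell density and chlorophyll background can easily give 1.2 to 1.4 times wild type. A mixed culture can also hide a few bright clones, and a positive PCR only shows that the DNA is present somewhere in it.

1. Reread three cultures of each at matched OD750 and growth stage, washed and in a black plate. Use about 580 nm excitation and 610 to 620 nm emission, with a narrow band to exclude chlorophyll, and subtract the blank.
2. Look by flow cytometry with a 561 nm laser, or by microscopy with an mCherry bandpass filter. This is the quickest way to distinguish a bright minority from uniformly dim cells. Sort the bright ones if you can.
3. Plate for single colonies on selection now, and screen 24 to 48 per construct against several wild-type cultures. Keep those that stay clearly above that range after subculture, and repeat the PCR on them.
4. If none stand out, run RT-qPCR with a no-RT control. Absent transcript suggests silencing, a weak promoter or a broken cassette. If transcript is present, check protein by western and review codon usage.

If you have to rebuild, I'd use the native promoter, since 35S is unreliable in Chlorella, with codon-optimised NanoLuc to escape the autofluorescence.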